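When people view backward-masked digits, one mask can hide some items better than others. Under a mask of superimposed O, T and X, the straight digits 1 and 7 draw more errors than 3 and 9. Judging shape (straight or round), which groups them, typically beats judging magnitude (below or above 5), which splits them. Calibrating only average accuracy risks claiming a processing difference that unequal visibility could explain.

The likely explanation is that observers guess "straight" when they see nothing, which helps only the shape judgement. This is only partly tested, and shape may also need less information. Bias-free sensitivity measures do not remove the advantage.

Model each item's visibility before interpreting such a gap. For these digits, this fits better than giving each task its own visibility, although it cannot exclude an additional task effect.

First, run both judgements and a present/absent task on the same items, with half the detection trials blank. Use about seven target-to-mask onset intervals spanning chance to ceiling, roughly 8 to 100 ms. Allow about 100 trials per task per interval, totalling three hours per observer.

Next, fit each observer's hit and false-alarm rates. Let each item be seen with probability s = 1−exp(−(interval/α)^β), with one α per item shared across tasks. Give blanks their own α for seeing absence, and use one β throughout. Predicted accuracy is s+(1−s)g, where g is the probability of guessing that item's correct response, set by one guessing rate per task.

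Finally, replace the item α values with one per task, keep the other parameters, refit and compare by AICc. If the item model scores over 10 lower, the gap need not reflect different processing. Otherwise, leave the gap unexplained.

To skip modelling, or with other stimuli, check first. Run a present/absent block at a mid-range interval, interleaving about 50 trials per item with 50% blanks. For each judgement, compare detection between its two groups of items. If narrow confidence intervals show similar detection, keep identical settings. If they are wide, add trials. If one group is harder, model visibility. This reveals an imbalance, but not the gap's cause.

Equalising detection, perhaps through contrast, might also help, but this isn't established and could create new category cues.

The pattern is known for these four digits, this mask and experienced observers, with task differences clear only around 30 to 50 ms. Other setups can favour meaning over shape, and U-shaped masking needs a different curve.

Average calibration is fine for setting one judgement's difficulty without awareness claims, or when measured visibility is balanced across responses. Otherwise, model item visibility before interpreting a gap.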